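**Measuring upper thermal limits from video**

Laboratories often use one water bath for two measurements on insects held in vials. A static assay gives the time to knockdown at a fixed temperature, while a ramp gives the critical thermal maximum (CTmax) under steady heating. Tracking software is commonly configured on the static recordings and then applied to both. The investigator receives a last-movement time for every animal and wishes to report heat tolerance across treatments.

Establish the direction of scoring bias separately for each assay. Undetected twitches can make static knockdown far too early, yet the same threshold can inflate CTmax, probably because artifacts in warming water register after coma. One such detection suffices, adding the ramp rate multiplied by the delay. Overestimation is therefore the likelier bias on an unvalidated ramp. The evidence is too narrow for a general correction and may not extend to dry arenas or better filtering.

For each species, measure noise in dead insects throughout each assay. Sum activity in roughly 15-second bins, subtract the maximum noise, and replace negative values with zero. Plot the result against measured temperature and inspect the video for endpoints well beyond the collapse in activity.

Then score a subset manually from every assay and treatment. Calculate automated minus manual values, and test for method effects and method-by-treatment interactions. Supplement last movement with total distance and last midline crossing, matching crossing definitions between methods and reporting animals that never cross. Without validation, use the endpoints only as relative measures.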